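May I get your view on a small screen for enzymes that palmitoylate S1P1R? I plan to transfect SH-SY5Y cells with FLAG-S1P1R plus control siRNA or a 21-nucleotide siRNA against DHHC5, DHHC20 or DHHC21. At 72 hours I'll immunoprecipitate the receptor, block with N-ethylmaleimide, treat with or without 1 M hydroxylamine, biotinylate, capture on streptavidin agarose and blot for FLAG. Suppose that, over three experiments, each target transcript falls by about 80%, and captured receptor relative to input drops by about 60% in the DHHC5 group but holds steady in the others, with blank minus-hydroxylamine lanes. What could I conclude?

Your captured FLAG signal reports receptor carrying at least one hydroxylamine-sensitive thioester, usually palmitate. Unblocked cysteines or sticky receptor could mimic it, but would also appear without hydroxylamine, and those lanes are blank. Normalizing to input accounts for lower receptor expression.

If DHHC5 played no part, you would expect a steady ratio unless its siRNA also silenced something relevant. The other duplexes argue against general transfection effects, but cannot exclude a sequence-specific off-target. That would have to remove over half the receptor's acylation, however, whereas seed-mediated repression is usually modest. It is possible, but less likely than an effect of the 80% knockdown of an acyltransferase that shares the plasma membrane with this receptor.

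You could reasonably conclude that DHHC5 is the hit from this screen and probably supports much of the palmitoylation of FLAG-S1P1R in these cells. A second siRNA or rescue with resistant DHHC5 would secure the assignment, although neither proves direct transfer. The remaining 40% could reflect residual DHHC5 or other enzymes. DHHC20 and DHHC21 show no detectable requirement at this depth of knockdown, which leaves room for redundant roles.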